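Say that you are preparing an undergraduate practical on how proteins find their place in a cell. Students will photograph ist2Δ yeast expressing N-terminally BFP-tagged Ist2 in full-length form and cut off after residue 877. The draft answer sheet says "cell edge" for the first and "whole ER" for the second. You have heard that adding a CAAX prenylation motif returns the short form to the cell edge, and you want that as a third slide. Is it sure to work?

Yes, adding CAAX restores normal localization to this construct. The lipid anchor replaces the lost attachment to the plasma membrane. Keep the exercise about location, as restored lipid transport has not been established.

The answer that needs attention is "whole ER". Without a C-terminal anchor, the tagged protein can mislocalize and look aggregated, so students could be marked wrong for describing their slides accurately. Different labs obtain different patterns, and you should find out which one your strain gives.

Before term, put all three constructs on low-copy plasmids with the native promoter. Image several transformants of each side by side, with an ER marker. Keep "whole ER" only if the short form follows the marker evenly, including the nuclear ring, and is intact. If it is clumped, faint or elsewhere and you still want an ER-wide example, try another tag or cut point first, and image the result, since neither change has been tested.

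Then write the answer sheet from your own pictures, and use the CAAX slide to show that an unrelated anchor can restore localization.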